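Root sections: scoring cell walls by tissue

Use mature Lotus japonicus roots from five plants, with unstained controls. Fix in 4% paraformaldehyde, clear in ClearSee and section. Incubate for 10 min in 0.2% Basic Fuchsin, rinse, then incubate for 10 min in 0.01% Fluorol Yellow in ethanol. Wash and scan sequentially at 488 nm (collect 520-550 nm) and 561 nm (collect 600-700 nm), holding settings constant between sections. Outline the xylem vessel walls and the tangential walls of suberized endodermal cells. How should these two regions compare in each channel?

Basic Fuchsin stains lignified walls and is excited at 561 nm, whereas Fluorol Yellow partitions into the fatty domains of suberin and is excited at 488 nm. Xylem vessel walls are heavily lignified and lack suberin lamellae. Tangential endodermal walls carry those lamellae and lie away from the lignified Casparian strip in the radial walls.

Could cross-staining or bleed-through make the regions look alike? Vessel walls offer little lipid to retain Fluorol Yellow, and any Fuchsin bound to the phenolic portion of suberin should be weak beside that in xylem. Fluorol Yellow is essentially unexcited at 561 nm, and Fuchsin emits mainly beyond the 520-550 nm window, so sequential scanning separates them well. The unstained controls show how much signal is wall autofluorescence.

The two regions should therefore show opposite patterns. In the 561 nm channel, xylem vessel walls will be bright and tangential endodermal walls faint. In the 488 nm channel, the suberized endodermal walls will be bright and the xylem close to its unstained background.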